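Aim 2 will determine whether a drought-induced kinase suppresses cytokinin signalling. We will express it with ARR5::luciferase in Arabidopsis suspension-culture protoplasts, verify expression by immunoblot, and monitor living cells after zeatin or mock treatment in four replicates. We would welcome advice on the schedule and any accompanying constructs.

Review. The aim depends on subtracting from an induced signal whose baseline can climb with time. Suppression becomes hard to measure whenever the baseline is large or the induction small.

Both threaten this assay. Next-day protoplasts have high basal light that conceals most of the response, probably owing to leftover luciferase. Fresh ones still respond only slightly, apparently for want of B-type regulators. The applicants could therefore abandon a kinase that really does suppress the pathway.

The proposal should specify that readings begin about six hours after transfection, with 1 µM zeatin added an hour later and light collected for ten more hours. It should also add ARR2, at 1 µg plasmid alongside 3 µg reporter per 200,000 protoplasts, to provide a response worth inhibiting. Suppression should be scored on mock-subtracted areas. Because excess ARR2 might hide a weak effect, I recommend titrating the inhibitor ARR22 to check that partial inhibition is detectable.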